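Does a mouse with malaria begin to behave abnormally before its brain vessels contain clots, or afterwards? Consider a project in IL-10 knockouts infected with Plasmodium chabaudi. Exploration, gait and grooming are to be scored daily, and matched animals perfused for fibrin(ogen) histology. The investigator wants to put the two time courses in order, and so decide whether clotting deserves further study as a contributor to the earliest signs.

Two events can be ordered only if each is detected when it begins. In this model, perfused sections show thrombi well on day 7, by which time many are stationary and some obstruct vessels. On day 3 the staining is faint and ambiguous, yet microscopy of the living cortex shows transient coagula travelling in the blood. Uninfected mice have none. Histology alone could thus place a behavioural change ahead of clotting that actually preceded it.

Leaving the brain unperfused is no assured solution. Flushing might remove loose material, but it is also possible that a section seldom captures an event that a long recording can catch. The vascular time course should therefore be built in living animals.

First, assign infected and uninfected mice to daily imaging groups from day 1. Score behaviour in parallel groups, since anaesthesia and surgery can alter it.

Second, give 100 µL of Alexa 488-conjugated fibrinogen (1.5 mg/mL) by vein two days before imaging and again one day before. Use 2% Evans blue, 4 mL/kg intraperitoneally, as the plasma marker. It is prudent to avoid heparin.

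Third, anaesthetise each mouse, thin its skull, and obtain two-photon stacks from 4–6 locations, together with time series lasting 15–45 minutes.

Fourth, count flowing and lodged aggregates without knowing the group. They stand out against the dimmer circulating label, although some blockages remain dark.

Finally, find the first day on which each measure departs from its uninfected controls. The stacks cover just 50–200 µm of depth, so the comparison concerns the cortical surface.

If behaviour changes first, widen the search to deeper vessels and other causes. If coagula appear earlier or on the same day, keep clotting as a candidate and proceed to a test of causation.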